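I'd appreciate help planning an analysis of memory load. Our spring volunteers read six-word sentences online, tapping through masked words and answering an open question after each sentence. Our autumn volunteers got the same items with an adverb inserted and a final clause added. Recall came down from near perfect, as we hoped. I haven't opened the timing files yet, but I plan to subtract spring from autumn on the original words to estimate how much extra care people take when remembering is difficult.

Be prepared for autumn to be faster. Longer sentences can reduce time on the original words by around a quarter, including words before any addition. Harder recall need not produce more careful reading, and your subtraction cannot separate load from length.

1. To answer the load question, collect conditions with equal total sentence length and vary memory demand separately.
2. To learn what length does, randomly assign short and long versions, ideally within participants too. Keep trial counts, fillers and question types fixed.
3. Describe your existing shared-word data with log(RT) ~ length * trial + (1 | participant) + (1 | item), adding supported slopes. Standardize trial and code spring −0.5 and autumn +0.5. Convert the length coefficient b to a percentage with 100 × (exp(b) − 1). Avoid residualizing within participants, which erases the group difference.
4. Refit without the formerly final word and the word after the adverb.

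The expected size rests on nonrandomized evidence and may not hold when lengths are mixed, so let step 2 supply your own estimate.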